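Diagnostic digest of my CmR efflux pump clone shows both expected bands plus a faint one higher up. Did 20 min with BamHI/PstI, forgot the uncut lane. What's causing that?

It's most likely a little incompletely digested plasmid, and with both expected bands present, your clone is probably fine. The faint band's position helps identify it:

1. If its size equals the two expected fragments added together, it is linear plasmid cut only once. This is the likeliest result after 20 minutes, especially with standard enzymes or plenty of DNA.

2. If it runs elsewhere, it is probably uncut plasmid. Nicked circles usually run above the full-length linear form, and supercoiled plasmid below it.

3. If it is very high or smeary, suspect genomic DNA from the miniprep. Mix more gently during lysis next time.

To confirm, digest about 300 ng in 20 µl with 0.5 µl of each enzyme for an hour at 37 °C, in a buffer suited to both. Run uncut plasmid and a single digest alongside. A singly cut product will match the single digest and fade with the longer incubation, whereas genomic DNA will also show in the uncut lane.

If a sharp band persists, clean up the DNA and try fresh enzyme. Should it survive that too, retransform and check single colonies or get whole-plasmid sequencing, since efflux pump clones can be toxic and accumulate rearranged copies.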